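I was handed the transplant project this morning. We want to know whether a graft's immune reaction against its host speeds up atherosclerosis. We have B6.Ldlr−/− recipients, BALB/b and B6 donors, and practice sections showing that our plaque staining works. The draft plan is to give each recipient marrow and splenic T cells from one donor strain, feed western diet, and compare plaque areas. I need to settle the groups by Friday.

What changes when I switch donors? I introduce a mismatch, but I also replace the macrophages that build plaque. BALB mice resist atherosclerosis, and that background can apparently outweigh alloreactivity. BALB/b recipients could end up with smaller plaques than B6 graft recipients even while the donor T cells were harming them.

So my main comparison has to be BALB/b marrow with T cells against BALB/b marrow alone, which provokes little graft-versus-host disease. I will run the equivalent B6 pair alongside, only to check that the effect needs a mismatch.

For each donor, I will subtract mean plaque area without T cells from the mean with them, in both root and whole aorta. I expect an increase for BALB/b and roughly none for B6, and I will test that contrast as the donor-by-T-cell interaction. I also need cholesterol fractions, since any harm could act through lipids.

Labs have had mixed results, and the genetic explanation is unproven. I will check the donor effect here by comparing my two marrow-only groups.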